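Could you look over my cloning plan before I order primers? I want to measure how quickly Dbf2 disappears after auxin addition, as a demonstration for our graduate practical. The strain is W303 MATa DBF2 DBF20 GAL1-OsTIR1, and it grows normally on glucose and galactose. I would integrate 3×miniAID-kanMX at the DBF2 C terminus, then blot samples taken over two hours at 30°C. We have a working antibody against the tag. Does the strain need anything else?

No, go ahead and tag it directly. The case that needs extra preparation is dbf2-2 dbf20Δ, where a weakened kinase is the only source of an essential activity. There, one or three C-terminal miniAID repeats are lethal without induction, and CDC14-TAB6-1 must go in first. Your cells have wild-type DBF2 and an intact DBF20, which supports viability even if Dbf2 is lost entirely. A bypass would only deregulate Cdc14 needlessly.

Transform the cassette, select on YPD with G418, and confirm both junctions by PCR and the fusion by sequencing. Freeze two independent clones.

For the practical, grow the cells in 2% raffinose, add 1% galactose to induce OsTIR1, and then add 0.25 mM indoleacetic acid to one half and solvent to the other. Sample at 0, 15, 30, 60 and 120 minutes. Include an untagged lane and a loading control, and plot the normalized signal against time.

Tell the students that the cultures should keep growing, since Dbf20 remains. The blot is their evidence of depletion.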